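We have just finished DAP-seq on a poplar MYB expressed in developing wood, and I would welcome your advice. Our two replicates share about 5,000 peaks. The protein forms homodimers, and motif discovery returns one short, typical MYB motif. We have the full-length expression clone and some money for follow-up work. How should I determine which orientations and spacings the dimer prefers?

Spend the money on learning what the tight sites look like. With a gap of about 0–1 bp, one half can prefer very different bases from the monomer. Searching for your short motif twice, even with a mismatch, could therefore miss the most frequent dimeric site.

1. Tally consensus pairs for every orientation and gap, against a background with the same monomer abundance. Draw no conclusion yet from low counts at close or overlapping positions.

2. Run high-throughput SELEX with long random inserts. Use your full-length clone, because fragments can prefer other spacings. Discover motifs de novo, making each matrix from an enriched seed plus its single-mismatch neighbors. Let both halves vary, and allow several matrices per arrangement.

3. If SELEX falls through, remember that 5,000 peaks sample long motifs poorly. You could orient and align lone monomer matches, find words enriched at fixed distances, and make matrices from those subsets. This route is untested, so withhold peaks for validation.

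4. Scan with each matrix, beginning at p = 0.00001. Enrichment is hits in real peaks divided by hits in shuffled peaks. Then replace the informative bases in any altered half of the matrix and scan again. Unless matches fall sharply, the normal half may be doing the work.

5. Give bound and unbound genomic windows their best match scores. Compare the area under the precision–recall curve for the monomer alone and with each dimer added. Improvement supports an altered motif, although real, widely spaced dimers may add little. Examine peaks that score well only as dimers.

6. Report enriched conventional arrangements alongside validated altered ones and their matrices. Confirm them by gel shift against a single-site probe. If you borrow a relative's matrix, check whether simulated sequences selected with your protein's looser motif reproduce its enrichment.

Drastic alteration is thinly documented, and close paralogs can differ. If your learned halves both resemble the monomer, the first tally should be enough.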